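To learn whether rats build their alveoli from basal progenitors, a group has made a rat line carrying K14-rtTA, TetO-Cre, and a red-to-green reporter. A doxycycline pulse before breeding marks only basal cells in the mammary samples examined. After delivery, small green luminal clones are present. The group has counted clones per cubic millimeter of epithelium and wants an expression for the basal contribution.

Most people would equate the observed density, D, with basal-derived clones, B. However, GFP records Cre activity at any time. Luminal cells marked during the pulse add P, and doxycycline-independent recombination adds L, giving D = B + P + L.

Limited mouse evidence indicates that this driver leaks in luminal cells during pregnancy, so L could explain everything. Measure it in never-induced rats of identical genotype, stage, and parity, whose density U estimates L.

Averaging across animals gives D − U ≈ B + P. Without an excess, basal origin is unsupported, and any excess is only an upper estimate of B.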